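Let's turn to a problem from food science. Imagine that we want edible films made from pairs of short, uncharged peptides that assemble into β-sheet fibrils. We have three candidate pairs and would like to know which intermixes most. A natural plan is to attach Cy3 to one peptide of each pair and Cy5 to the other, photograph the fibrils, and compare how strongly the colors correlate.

Here is the catch. In cationic C16 peptide amphiphile fibers, switching the dyes between monomers changes the correlation's mean and distribution, even at 5 mol%. Our food peptides may behave differently, but we can't presume they're exempt. So before ranking pictures, image both assignments in several independent, parallel preparations, and ask whether switching moves the preparation means clearly more than repeating does.

For the ranking, leave the dyes off and mix before assembly. Measure circular dichroism near 220 nm across compositions at constant total concentration. Clearly missing the composition-weighted sum of pure signals suggests mixing. Then dilute equimolar and pure fibrils into D2O, check that they survive, and follow each peptide's deuteration by mass spectrometry. Kinetics that converge suggest mixing too.

Is that guaranteed to give the true order, you ask? No. You can count on having removed dye bias, since there is no dye. The order is still an inference, and its accuracy against samples of known mixing isn't established. Use it as a qualitative guide to choose the pair, and let pictures answer whether fibrils are shared.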